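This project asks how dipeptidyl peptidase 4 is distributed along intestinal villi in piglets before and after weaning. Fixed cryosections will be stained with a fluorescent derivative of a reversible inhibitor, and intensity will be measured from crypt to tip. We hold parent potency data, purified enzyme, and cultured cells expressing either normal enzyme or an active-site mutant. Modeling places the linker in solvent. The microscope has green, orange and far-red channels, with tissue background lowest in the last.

Staining intensity depends on the affinity of the whole conjugate, and the dye makes up about half of that molecule. Even with an exposed linker, exchanging dyes can change potency by around two orders of magnitude. Choosing the darkest channel could therefore leave us with no specific signal to measure.

1. Binding will govern dye selection. We will make the Alexa488 conjugate first, since sulfonated rhodamines are a better starting bet than the cyanine Alexa647. Alexa568 is the reserve, although nonspecific protein contacts may reduce its contrast. This order rests on a single BACE1 scaffold, and rhodamines can also impair binding, so it remains provisional.
2. Parent and conjugate will be titrated against purified enzyme in the same assay. Wells containing only probe will show whether its fluorescence contaminates the activity readout.
3. Fluorescence correlation spectroscopy will provide separate evidence of binding, seen as a slow component when enzyme is added. We will not rank probes using values from different methods.
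4. Expected occupancy will be calculated as c/(c + Kd), where c is free probe concentration. Reaching 90% before washing requires c to be nine times Kd. Estimates based on IC50 will be marked as rough.
5. Fixed cells will receive 100 to 300 nM probe for 15 minutes at room temperature at pH 7.4. We will then optimize contrast on intestine processed exactly like the study samples.
6. Unfixed cells will be stained alongside. Their success alone will not qualify the probe, because a weak conjugate can label live overexpressing cells and fail after paraformaldehyde. If that happens, we will try labeling before fixation.
7. Signal must vanish after preincubation with about 2 µM unlabeled inhibitor and in the mutant cells.

Only then will we compare villus profiles, subtracting background measured in adjacent sections blocked with inhibitor.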